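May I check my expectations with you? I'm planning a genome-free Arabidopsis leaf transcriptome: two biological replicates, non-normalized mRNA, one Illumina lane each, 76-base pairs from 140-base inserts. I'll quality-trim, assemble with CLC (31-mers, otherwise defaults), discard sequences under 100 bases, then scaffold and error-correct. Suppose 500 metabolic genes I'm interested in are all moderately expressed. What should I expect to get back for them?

CLC builds a graph from exact 31-base overlaps, so genes only become tangled where they share identical stretches about that long. Could that give you lots of chimeras? Most Arabidopsis paralogs differ often enough to stay separate, and where paths do meet, the assembler tends to resolve them with reads or break the contig. False joins should therefore be a small minority, mainly among recent duplicates or overlapping neighbors.

With two lanes and moderate expression, coverage should be ample. I'd expect correct sequence for the great majority of your 500 genes, many with complete or nearly complete coding regions, and others in a few pieces or missing their untranslated ends.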